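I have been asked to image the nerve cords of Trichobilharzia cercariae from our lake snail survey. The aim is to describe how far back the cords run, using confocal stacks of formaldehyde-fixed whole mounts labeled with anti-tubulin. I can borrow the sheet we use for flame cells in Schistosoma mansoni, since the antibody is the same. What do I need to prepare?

That sheet includes Proteinase K, and my targets are nerves. In S. mansoni cercariae, the treatment often wipes out neural tubulin labeling while protonephridia stay labeled, and it harms synapsin staining too. I should anticipate this in Trichobilharzia, though I cannot take it as shown. Bright flame cells will not tell me that the cords have stained. I can check by giving a spare aliquot the full treatment and imaging it identically. For the description itself, I will fix for 20–25 minutes and leave out the digest, its SDS and the post-fixation.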